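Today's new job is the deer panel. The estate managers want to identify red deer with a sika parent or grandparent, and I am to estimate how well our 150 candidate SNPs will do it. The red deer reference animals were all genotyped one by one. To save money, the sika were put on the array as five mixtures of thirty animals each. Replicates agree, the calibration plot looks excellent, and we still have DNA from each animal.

Normally I would simulate from the corrected frequencies and validate on a withheld pool, but that pool carries the same measurement bias. If the array overlooks red deer alleles that also occur rarely in sika, every mixture could make the species look too distinct. A handsome r² cannot rule that out.

My first request is therefore individual typing of some pooled sika, ideally none used for calibration. Holding the red deer data constant, I can see how much pooling raises Fst overall and at the 150 markers.

Only the sika need adjusting. Apparently fixed values become ε or 1 − ε, with ε = 0.025 until the missed alleles suggest something better. Each frequency f then gets redrawn from Beta(kf, k(1 − f)), with k = 200, stopping at the first draw nearer the red deer value. I'll reduce k if panel Fst loses less than pooling added, then generate the hybrids.

Selection bias needs another run with independent herds. My report must say that these inputs are deliberately pessimistic and the adjustment is unproven on real hybrids.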